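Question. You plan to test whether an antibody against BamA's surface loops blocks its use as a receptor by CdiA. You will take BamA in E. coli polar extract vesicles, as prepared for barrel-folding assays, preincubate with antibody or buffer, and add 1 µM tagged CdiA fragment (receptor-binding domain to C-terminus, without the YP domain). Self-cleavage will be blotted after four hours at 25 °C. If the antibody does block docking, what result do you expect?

Model answer. The membrane was chosen for one activity of a protein, and is being used to measure another. Conditions that suit the first carry no guarantee for the second, because the two may share the protein without sharing any of the steps that the surroundings affect.

Here the established activity is barrel folding, in which BamA helps its client into the bilayer. CdiA appears only to dock on BamA and then insert itself, so it probably gets no such help with a difficult membrane. In polar extract its cleavage is undetectable. I therefore expect uncleaved CdiA in both lanes. A blocking antibody would look just like a useless one, and might be discarded for making no difference.

Lipids that support BamA's folding activity need not support its use as CdiA's receptor. This fragment is known to cleave in saturated C10 to C14 phosphatidylcholines, and does best in DMPC (C14). I would reconstitute BamA in DMPC at about 600 lipids per protein, use about 2.5 µM BamA, hold the reactions at 25 °C, and include empty liposomes. Without antibody, expect over 70% cleavage. Empty DMPC gives only about a tenth, so a good blocker should pull the cleaved fraction down towards that level.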